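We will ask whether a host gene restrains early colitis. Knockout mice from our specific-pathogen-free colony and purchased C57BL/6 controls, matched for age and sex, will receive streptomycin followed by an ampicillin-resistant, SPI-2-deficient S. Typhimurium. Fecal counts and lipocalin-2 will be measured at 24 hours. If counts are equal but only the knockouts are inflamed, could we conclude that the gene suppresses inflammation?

These groups bring separate microbial histories to a treatment that removes only part of a community. Whatever survives such a treatment becomes an unrecorded variable, and it can alter the response to a challenge without altering the challenger's abundance. Equal loads therefore cannot establish equal conditions.

In this proposal, the two sources of mice may retain different bacteria after streptomycin. The authors would read quiet controls as evidence of a protective gene, when ordinary mice given streptomycin can carry a SPI-2 mutant in abundance and show almost no day-one colitis, despite its functional SPI-1. This depends on the microbiota through an unidentified trigger. A knockout colony with a more permissive community could produce the entire proposed result with no contribution from the gene.

I request two changes before that conclusion is drawn. Compare littermates from heterozygous crosses, and pretreat all of them with ampicillin, which supports early inflammation more reliably and which this strain already resists. Gavage 20 mg of the sodium salt in 50 µL sterile water, 24 hours before giving 5 × 10^7 CFU. Day-one lipocalin-2 can be around a hundredfold higher than with streptomycin, but the evidence covers few colonies. First verify in local wild-type littermates that it rises from a low baseline to well over 200 ng/g, with matching cecal pathology, and choose an earlier endpoint if that response is already near its maximum, since a ceiling would hide any further increase in the knockouts.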